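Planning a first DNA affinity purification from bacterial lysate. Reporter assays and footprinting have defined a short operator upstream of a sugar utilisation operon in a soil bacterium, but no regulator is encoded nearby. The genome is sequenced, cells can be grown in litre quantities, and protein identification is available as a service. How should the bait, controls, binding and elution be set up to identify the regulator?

I'd compare wild-type and mutant operator on streptavidin magnetic beads and elute with the inducing sugar, since many sugar regulators release DNA on binding their effector.

Use a 40 to 60 bp duplex spanning the footprint, with one 5′ biotin. The control should carry substitutions that abolish binding, in both half-sites if palindromic. Load about 200 pmol on 1 mg of beads per sample.

Grow 1 to 2 litres without the sugar if your reporters suggest repression, or with it for activation. Lyse in 20 mM HEPES pH 7.5, 100 mM KCl, 1 mM EDTA, 1 mM DTT, 10% glycerol, 0.05% Triton and protease inhibitors, omitting DNase. Clear thoroughly, then check binding and candidate effectors by gel shift.

Incubate 10 to 20 mg of protein with the beads and about 0.1 mg/ml sheared salmon sperm DNA for an hour at 4°C. Wash five times, the last two without detergent. Elute with 1 to 10 mM sugar, then 0.3, 0.6 and 1 M salt, since the true effector may be a metabolite and activators often stay bound.

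Submit whole eluates in triplicate, searched against your strain's proteome, and rank by enrichment over mutant. If background dominates, fractionate on heparin first. If still nothing stands out, and only wild-type beads deplete the shift, try putting the mutant-bead supernatant on fresh wild-type beads and vice versa, which preclears both samples and depletes the regulator from the control. Confirm your best candidate by deletion in the reporter strain and a shift with recombinant protein.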